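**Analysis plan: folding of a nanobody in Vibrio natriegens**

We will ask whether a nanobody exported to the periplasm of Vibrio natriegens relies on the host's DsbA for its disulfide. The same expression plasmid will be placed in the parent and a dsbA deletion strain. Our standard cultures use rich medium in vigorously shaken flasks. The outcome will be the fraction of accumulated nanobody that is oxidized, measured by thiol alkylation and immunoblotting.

A protein can accumulate in oxidized form without the enzyme that normally oxidizes it. In E. coli growing in minimal medium, OmpA and some other DsbA substrates keep substantial oxidation in aerated dsbA mutants, and lose much of it when oxygen is limited. Even perfectly matched flasks therefore understate their dependence. In our view, direct oxidation by air is the best candidate for the cause. Our species, medium and target all differ, so we will use a pilot to learn whether the same thing happens here.

1. **Cultures.** We will grow each strain in shaken flasks and in completely full 15 mL screw-cap tubes, in duplicate, for eight cultures in all. Medium, temperature and induction will be the same, and strains will be sampled at comparable growth phases. Tubes will stay closed throughout expression.

2. **Harvest.** Each culture will go directly into ice-cold trichloroacetic acid at a final 10% (w/v). The acid halts thiol exchange, allowing lysis and trapping on the open bench.

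3. **Trapping.** All precipitates will be washed, dissolved in denaturing buffer with the same mass-adding thiol reagent, and separated on nonreducing gels. A chemically reduced, alkylated sample will locate the reduced band.

4. **Quantification.** We will divide the oxidized signal by the sum of the oxidized and reduced signals in each lane.

5. **Contrasts.** We will calculate parent minus mutant for flasks, and again for tubes. Comparing a tube-grown mutant with a flask-grown parent would confound genotype with oxygen supply.

6. **Decision.** A large contrast in flasks will count as evidence of dependence, whereas a small one will be interpreted only alongside the tubes. If the parent also loses oxidation in tubes, we will not attribute that shared loss to the deletion. If the contrast increases in tubes and the parent remains oxidized, the main study will include both growth conditions.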